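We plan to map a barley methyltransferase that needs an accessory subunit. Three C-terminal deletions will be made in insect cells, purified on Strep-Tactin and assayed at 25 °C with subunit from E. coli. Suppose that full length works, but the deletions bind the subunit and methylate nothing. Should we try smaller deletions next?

First consider that your design makes two collaborators in different cells. A protein deprived of its usual companion may never reach its working state, so the test understates what it can do. Some membrane proteins, for instance, capture a partner from a neighbouring cell only if their own cell makes that partner too.

Your deletions would all be synthesised without their subunit, and you could wrongly assign the missing residues to catalysis.

A truncated enzyme can bind added partner and stay inactive, yet work when the two are co-expressed, probably because the partner prevents aggregation. Full length may recover where a deletion cannot, so it is no guarantee. For your enzyme this is only a suspicion. Test it by co-expressing each existing construct, including full length, with the subunit. Purify through an N-terminal enzyme tag, remove aggregates by gel filtration and compare rates at equal enzyme concentration. Any deletion that now works has lost nothing essential for catalysis.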